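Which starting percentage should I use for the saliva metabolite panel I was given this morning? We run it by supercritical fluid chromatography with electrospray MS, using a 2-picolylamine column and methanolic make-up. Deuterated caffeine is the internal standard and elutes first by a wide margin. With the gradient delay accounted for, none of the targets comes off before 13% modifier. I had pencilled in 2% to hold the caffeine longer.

Peaks that emerge in mostly CO2 can have erratic areas because the spray pulses, even when make-up is flowing and retention never shifts. My pencilled setting risks doing that to caffeine, and through it to every ratio in the panel. Since the targets need 13%, I will begin around 9%. The gain is not firmly established, so I will inject spiked saliva six times under each condition. I will keep 9% if caffeine's area and the ratios are steadier, the targets stay resolved, and caffeine remains outside the solvent front.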